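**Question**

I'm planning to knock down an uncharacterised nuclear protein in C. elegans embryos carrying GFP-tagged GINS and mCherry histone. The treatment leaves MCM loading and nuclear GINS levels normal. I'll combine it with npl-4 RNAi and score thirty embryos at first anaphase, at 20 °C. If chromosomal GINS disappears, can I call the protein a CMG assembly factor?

**Best answer**

A licensing defect would be the standard objection, but normal MCM loading answers it. What remains is the unwatched stretch between the event and your measurement, during which a real response can come and go. Aquarium water can look bacterially ordinary a week after low-dose antibiotics, despite having shifted during exposure.

Your unwatched stretch is all of S phase. SLD-2 depletion permits GINS recruitment, delays activation, and still leaves little CMG in mitosis. Instability of inactive CMG is one unproven explanation. You could therefore assign your protein to the wrong step.

So no, that result leaves both assembly and activation open. Without npl-4 RNAi, film the pronucleus beside the polar body from the end of meiosis II, alongside untreated embryos. Either failure delays decondensation. If those condensed chromosomes lack GINS, infer failed assembly. If GINS persists, suspect failed activation and check for CDC-45 as well.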